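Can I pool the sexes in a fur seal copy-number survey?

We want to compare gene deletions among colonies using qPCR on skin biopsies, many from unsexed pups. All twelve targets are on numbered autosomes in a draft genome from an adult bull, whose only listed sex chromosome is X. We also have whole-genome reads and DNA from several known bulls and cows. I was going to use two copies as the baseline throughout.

The number of DNA reads covering a region is roughly proportional to the copies an animal carries, so your adults can test that baseline directly. It needs testing because a bull's Y can end up in large blocks within assembled autosomes or the X. At such a target, every female would appear to have a homozygous deletion, and colony differences could merely reflect the sex ratio sampled.

Start by mapping the adult reads and expressing each seal's depth relative to its autosomal average. Retain sites with no coverage. Plot bulls and cows in windows along all chromosomes, enlarging the windows until autosomal ratios are steady. Average unplaced contigs individually and omit those with very few sites. Whole-chromosome figures would dilute the blocks you are seeking.

Next, score each window as S = 1 − (mean cow depth / mean bull depth). Between −0.5 and 0.5 is consistent with your two-copy baseline, and below −0.5 suggests X-specific sequence. Above about 0.7, where cows have less than 30% of bull depth, you have a Y candidate, and above 0.95 a strong one.

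Tune those boundaries using the histogram of scores and the Sry region, located by homology. Leave in-between values unclassified. A quarter or more of real Y fragments can fall short of 0.7, so a near miss is no assurance that a target is autosomal.

Then inspect individuals. Y sequence should be covered in every bull and depleted in every cow, whereas an ordinary deletion should not track sex. Any expression should also be limited to males. Confirm candidates by male-specific PCR, and try all twelve primer pairs on both sexes, since primers can also pick up a similar X copy.

Finally, drop misplaced blocks from the autosomal survey, checking your reference gene too. You can pool the pups for targets where depth and qPCR both support equal dosage.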